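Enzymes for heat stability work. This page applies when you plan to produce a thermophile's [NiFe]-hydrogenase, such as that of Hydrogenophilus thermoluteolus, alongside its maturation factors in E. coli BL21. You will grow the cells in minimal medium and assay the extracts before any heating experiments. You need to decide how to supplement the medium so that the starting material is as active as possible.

People usually copy a published nickel dose, which can cost activity because labs' results differ, for unknown reasons. Autoinduced Cupriavidus necator soluble hydrogenase needs only 1 µM and can lose activity at 25–100 µM. Its IPTG-induced regulatory hydrogenase gains up to 100 µM, on limited evidence.

1. Grow triplicates under your own conditions at 0, 1, 25, 100 and 500 µM NiCl2, since neither pattern is established for your enzyme.
2. Measure specific activity and final optical density, because nickel can affect both.
3. Choose the lowest fully effective dose with acceptable growth, since more brings no benefit.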